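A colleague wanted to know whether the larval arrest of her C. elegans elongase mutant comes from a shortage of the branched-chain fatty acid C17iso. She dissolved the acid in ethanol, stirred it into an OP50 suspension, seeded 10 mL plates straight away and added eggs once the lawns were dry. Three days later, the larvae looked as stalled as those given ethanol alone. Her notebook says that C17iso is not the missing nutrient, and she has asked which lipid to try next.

Repeat the experiment with C17iso methyl ester before moving to another lipid. When a fatty acid is mixed into the food just before seeding, the free acid can fail where the same concentration of its methyl ester rescues. Her stalled larvae may therefore still be short of C17iso. The ester is presumed to cross membranes more readily, although that is unproven. A sodium salt is a doubtful substitute, because in buffer it becomes the same species as the acid.

She should proceed as follows.

1. Buy high-purity C17iso methyl ester and dissolve it in ethanol. A 100 mM stock is reasonable, though not optimized. Keep it frozen under inert gas.
2. Aim for 100 µM, a workable starting dose for this lipid, and titrate for her phenotype.
3. Multiply the target concentration by the agar volume and divide by the stock concentration. Each 10 mL plate needs 10 µL. Using the volume of the bacterial drop would badly underdose it.
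4. Mix that amount into each plate's bacteria immediately before seeding. Prepare vehicle plates with 10 µL of ethanol.
5. Include plates with 100 µM free acid. Direct evidence for the ester's advantage is narrow and rests mainly on arachidonate, so these will show whether form matters here.
6. Add equal numbers of eggs, keep temperature and cholesterol constant, and score the fraction that develops past the arrest after three days. Rescue may be only partial.
7. If the ester also fails, wash the worms and measure C17iso or its products in them.

A failure to develop counts against her hypothesis once she knows that the lipid reached the animals. For now, the notebook should say only that the free acid did not rescue under these feeding conditions.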